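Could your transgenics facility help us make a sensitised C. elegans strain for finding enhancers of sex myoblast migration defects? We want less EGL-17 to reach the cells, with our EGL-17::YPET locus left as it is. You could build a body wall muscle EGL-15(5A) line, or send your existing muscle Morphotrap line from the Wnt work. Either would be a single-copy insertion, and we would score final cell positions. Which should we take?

Mosaic expression would spoil a screen, but integrated single copies spare you the cell-to-cell loss that affects arrays.

The real difference is what each binder is known to hold. One is a natural partner of the target, whereas the other qualifies only through an attached label and a record with something else. That record doesn't always transfer, and a background that is merely assumed to be weakened may be effectively normal. With the stock line you could screen for months, miss the genes that matter only when ligand is scarce, and conclude that few exist.

Have us build the receptor line. For reasons that remain unexplained, muscle Morphotrap shows no visible capture of EGL-17::YPET and doesn't displace the myoblasts, even though the nanobody suits the tag. EGL-15(5A) in the same tissue does act as a sink. Expect about half the cells to be misplaced, mostly too far posteriorly, which leaves room to detect enhancement.

We will insert Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH at a safe harbour. After crossing it in, confirm that your YPET fusion accumulates on muscles near the source, and doesn't in controls. Then verify depletion by comparing ligand in correctly positioned, stage-matched myoblasts with and without the sink. Finally, establish your own baseline before screening, by scoring both myoblasts in each animal after migration should have finished.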